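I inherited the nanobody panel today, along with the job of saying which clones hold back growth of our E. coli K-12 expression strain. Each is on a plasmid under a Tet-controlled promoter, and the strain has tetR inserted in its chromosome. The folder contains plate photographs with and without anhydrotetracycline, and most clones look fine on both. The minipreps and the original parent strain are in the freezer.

I can't clear those clones yet. TetR may still repress partly after induction, even at higher doses, keeping protein below an inhibitory level. I'll transform every plasmid into the TetR-free parent and divide its colonies per microgram by the empty vector's. A reproducible ratio under about 0.01 means inhibition, provided the same DNA transforms uninduced TetR cells normally. That cutoff has only limited mycobacterial support, so I'll check it against replicates and a known inhibitor. I'll count a positive from either test, and clear only clones that behave normally in both.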